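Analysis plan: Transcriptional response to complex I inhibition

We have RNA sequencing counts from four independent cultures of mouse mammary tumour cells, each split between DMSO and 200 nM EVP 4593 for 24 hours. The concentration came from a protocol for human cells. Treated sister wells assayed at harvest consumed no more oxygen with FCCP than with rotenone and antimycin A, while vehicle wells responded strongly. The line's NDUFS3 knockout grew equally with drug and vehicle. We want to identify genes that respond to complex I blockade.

A concentration imported from another model can leave complex I partly active, and would ordinarily call for titration against maximal respiration. Here, the sister wells show that uncoupled respiration was already abolished in these very cultures, and the unaffected knockout supports specificity. We will therefore analyse the samples as fully blocked, with no further dose finding. We will filter weakly expressed genes, normalise for library size, and fit a negative binomial model with culture and treatment terms. Treatment fold changes will be reported at a 5% false discovery rate.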